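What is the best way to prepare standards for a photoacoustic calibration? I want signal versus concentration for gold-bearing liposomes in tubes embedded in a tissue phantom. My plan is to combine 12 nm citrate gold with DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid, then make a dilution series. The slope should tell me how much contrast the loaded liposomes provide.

Your slope would credit liposomes with contrast that comes from free gold, however straight the line looked. Both your membrane and the colloid are negative, and their repulsion prevents attachment even with thiols present.

The decisive change is to reverse the vesicles' charge beforehand. Lower DOPC to 63% and include 25% of the cationic lipid DOTAP, by mass, keeping the rest. Extrude through a 100 nm filter in 10 mM Tris. For every 220 µL of gold at roughly 1 mM atoms, add 100 µL of vesicles at 3 mg/mL, and stir for two hours at 350 rpm and room temperature.

Check the product against each ingredient by dynamic light scattering. Read the Z-average, since the main peak can grow without binding. You want a gain of around 15–45 nm over bare vesicles, polydispersity of roughly 0.2 at most and no separate gold peak. Describing the link as covalent would also take thiol-free vesicles for comparison.

Confirm the plasmon red shift, choose your wavelength from that spectrum, and dilute the DOTAP product for your standards.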